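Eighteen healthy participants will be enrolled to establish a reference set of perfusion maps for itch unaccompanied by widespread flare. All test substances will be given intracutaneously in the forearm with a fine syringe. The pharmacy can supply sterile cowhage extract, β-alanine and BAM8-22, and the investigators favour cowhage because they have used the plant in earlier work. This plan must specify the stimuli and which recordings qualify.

**Stimuli.** Cowhage extract will be excluded. Although spicules cause barely any flare, injection typically produces more than 10 cm², so these maps would show the very response we wish to omit. The likely, though unproven, reason is access to deeper mechano-insensitive C-fibres.

We will instead give 50 µL each of 100 mM β-alanine (8.9 mg/mL) and about 20 µM BAM8-22 (0.04 mg/mL), in synthetic interstitial fluid at pH 7.4. The much stronger spicule-loading solutions will not be used. BAM8-22 remains eligible despite possible mast-cell histamine release, because erythema at this dose stays near the puncture. Injections, including vehicle and histamine controls, will use separate sites at intervals of 10 minutes or more.

**Outcomes.** Dilated area will be the pixel count above baseline noise multiplied by pixel area, using whichever of the 1.5-minute and 3.5-minute scans gives more. Itch and pain will each be rated 0–10 at 10-second intervals for 6 minutes.

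**Qualification.** Recordings will qualify individually when itch reaches 1 and dilation stays within a provisional 1 cm², with borderline cases reviewed. Because prior evidence is narrow, a pilot will verify both agents and calibrate this limit against the controls.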